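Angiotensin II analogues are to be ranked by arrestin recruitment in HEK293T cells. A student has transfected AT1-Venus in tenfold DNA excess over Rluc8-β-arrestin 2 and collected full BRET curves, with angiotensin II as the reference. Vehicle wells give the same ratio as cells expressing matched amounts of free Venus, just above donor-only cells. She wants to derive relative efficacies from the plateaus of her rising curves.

The vehicle signal matches the free Venus control, so there is no detectable specific association before dosing. The consequence follows from how the signal is built.

Write the acceptor/donor emission ratio approximately as R = D + B + kf. Here D is the donor-only ratio, B comes from random encounters, f is the fraction of arrestin bound to receptor, and k converts binding into BRET. Subtracting vehicle gives ΔBRET = k(f_ligand − f_vehicle).

When a constitutively active receptor such as P2Y1 is abundant, f_vehicle can approach its ceiling. The agonist response then shrinks, and receptor DNA must be titrated down. In her cells, D + B accounts for the whole baseline. Thus f_vehicle is about zero, and ΔBRET ≈ k × f_ligand. The usual receptor excess is appropriate.

She should keep her transfection, subtract the vehicle ratio from each ligand ratio, and fit a sigmoid against log concentration. Relative efficacy in this assay is 100 × Emax(analogue)/Emax(angiotensin II), reported with each EC50 and the uncertainty across independent transfections.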